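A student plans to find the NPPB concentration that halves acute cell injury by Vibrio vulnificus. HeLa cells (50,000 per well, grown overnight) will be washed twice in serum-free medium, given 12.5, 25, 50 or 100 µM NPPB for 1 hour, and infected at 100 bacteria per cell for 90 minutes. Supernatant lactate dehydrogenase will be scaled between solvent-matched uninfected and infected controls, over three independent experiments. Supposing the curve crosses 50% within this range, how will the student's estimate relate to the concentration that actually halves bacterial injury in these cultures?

Let's start with the lactate dehydrogenase inside the HeLa cells and follow it to the plate reader. The washes remove serum enzyme and anything released overnight. We then add NPPB, which blocks chloride channels and can uncouple mitochondria, so could it change the pool before the bacteria act? Growth hardly matters over two and a half hours. Drug-induced leakage would add signal and make protection look weaker, but it would need to be a sizeable fraction of the infected signal to move the midpoint much. That is unlikely over so short an exposure, especially below the top dose.

Next, the bacteria damage the membranes and the enzyme escapes. Some stays in cells that have rounded up without rupturing, so we are measuring lytic injury at 90 minutes, which is a reasonable definition of acute damage. If NPPB limits rupture partly through host channels, that is still protection, although we couldn't call it an action on the bacteria.

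Now the enzyme is in the medium, where it could be degraded or inactivated. Ninety minutes gives bacterial proteases and acidification little time to act on a fairly stable enzyme in buffered medium. We spin out cells and bacteria, leaving the soluble enzyme and the drug to enter the assay together. NPPB is yellow, but absorbs little at the usual 490 nm formazan reading. It would have to inhibit the detection reaction by tens of percent to fake much protection, and we have no particular reason to expect that. Adding it to cell lysate would check this cheaply.

We should therefore expect the student's estimate to approximate the concentration that actually halves acute lytic injury, within the resolution of the twofold dose series. It applies to this serum-free medium, bacterial dose and time point.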